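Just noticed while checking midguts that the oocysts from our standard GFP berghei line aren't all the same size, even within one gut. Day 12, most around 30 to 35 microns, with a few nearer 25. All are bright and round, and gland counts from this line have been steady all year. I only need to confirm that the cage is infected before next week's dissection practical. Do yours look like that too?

That spread is normal for berghei at day 12. Oocysts do not grow in step, even within one gut, because ookinetes cross the epithelium at different times and then develop at slightly different rates. Bright, round oocysts of 25 to 35 microns, from a line with steady gland counts, mean your cage is infected and developing well.

Keep the mosquitoes at 19 to 21 degrees with their usual sugar. If the practical is on salivary glands, days 18 to 21 or a little later should suit it nicely. The day before, dissect three to five females to confirm that sporozoites have arrived. On the morning, you can chill the mosquitoes and pick those with GFP visible in the front of the thorax, so that each student starts with a positive one.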